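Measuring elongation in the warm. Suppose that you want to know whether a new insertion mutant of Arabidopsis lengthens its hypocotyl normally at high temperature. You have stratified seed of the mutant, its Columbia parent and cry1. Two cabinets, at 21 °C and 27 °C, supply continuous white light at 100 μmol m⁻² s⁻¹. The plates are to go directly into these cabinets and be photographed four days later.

This plan leaves little response for a mutant to lose. In bright continuous light or long days, CRY1 masks warm elongation in young seedlings, so expect wild type to gain only about a fifth. Choose intensity, schedule and day length together, using one of these combinations:

- Keep the schedule and dim to about 10 μmol m⁻² s⁻¹. Length should more than double, whereas 40 gives only half that increase.
- Keep 100, grow everything at 21 °C for four days, then move half to 27 °C for four more. Length should more than triple.
- Grow for seven days in 8-hour days, where length can roughly triple even at 150.

Measure at least 30 seedlings per group in three biological replicates. Report mean lengths (L) and 100 × (L27 − L21)/L21, then divide the mutant's increase by wild type's.

Expect cry1 to exceed wild type's percent response under the original plan, but to fall below it in the first two alternatives. The evidence for this reversal is narrow, so pilot both genotypes at several intensities under your own lamps.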